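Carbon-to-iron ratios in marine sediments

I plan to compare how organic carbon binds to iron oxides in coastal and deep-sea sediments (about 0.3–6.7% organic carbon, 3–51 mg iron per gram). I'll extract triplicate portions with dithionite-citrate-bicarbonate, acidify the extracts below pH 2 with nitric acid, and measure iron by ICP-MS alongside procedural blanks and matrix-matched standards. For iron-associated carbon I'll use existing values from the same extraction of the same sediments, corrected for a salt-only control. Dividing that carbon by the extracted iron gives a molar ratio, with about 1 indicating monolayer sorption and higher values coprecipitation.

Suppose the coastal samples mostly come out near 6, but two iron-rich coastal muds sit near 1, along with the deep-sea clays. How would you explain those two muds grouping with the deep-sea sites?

Let's start with what goes into the denominator. Dithionite dissolves reducible iron oxides whether or not they carry carbon, so we are averaging over carbon-rich coprecipitates, coated surfaces and nearly bare grains.

Could the bare iron move us from 6 to 1? For a rough example, we take a mud with 2.5% organic carbon, a fifth of it iron-associated. That is 5 mg, or 0.42 mmol, of carbon per gram. With 4 mg of iron, or 0.07 mmol, we get about 6. Now we add 20 mg of iron as carbon-poor detrital goethite or hematite. We have 0.43 mmol of iron and a ratio of 1, although no carbon has changed how it is bound. Our total of 24 mg per gram sits comfortably within your range, and neither the blanks nor the salt control corrects for this.

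Could the dithionite run out in the richest muds instead? At most we have 0.9 mmol of iron per gram, while a typical dose of roughly a gram of dithionite per gram supplies about 11 mmol of electrons. Exhaustion is unlikely, and it would lower the extracted iron, which is the wrong direction to explain a low ratio.

So the two muds most likely group with the deep-sea clays because surplus carbon-poor oxide dilutes their ratios, and we cannot infer a shared sorption mechanism. We should plot iron-associated carbon against extracted iron, both per gram of sediment. If the two muds hold about as much bound carbon as their coastal neighbours but around six times the iron, dilution is supported. We then report the ratios as lower bounds for the carbon-bearing phases, including in the deep-sea clays. Assigning a mechanism would need independent evidence, such as iron X-ray spectroscopy with carbon and iron mapping.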